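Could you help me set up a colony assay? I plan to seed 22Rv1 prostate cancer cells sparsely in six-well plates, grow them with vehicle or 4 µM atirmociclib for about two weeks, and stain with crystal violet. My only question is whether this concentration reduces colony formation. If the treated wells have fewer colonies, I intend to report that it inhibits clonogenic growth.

That reading would be correct, and two conditions are enough. The 4 µM dose needs more thought when people use proliferation proteins to judge CDK4 inhibition, since several of those proteins partly recover at that concentration after a day in RB-proficient prostate cancer cells. You are counting growth directly, and your conclusion depends on neither marker levels nor which kinase is responsible.

Seed equal numbers from a single-cell suspension, at a density that keeps vehicle colonies separate. Let the cells attach, then add drug or matched solvent to three wells each. Renew both media on the same schedule. Fix and stain all wells together, and count colonies of at least 50 cells with the treatment labels hidden.

For each experiment, divide the mean treated count by the mean vehicle count. Repeat on three separate occasions and report that ratio with its confidence interval. Go ahead at 4 µM, and if the counts are reliably lower, state that this concentration inhibits clonogenic growth of 22Rv1 cells.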